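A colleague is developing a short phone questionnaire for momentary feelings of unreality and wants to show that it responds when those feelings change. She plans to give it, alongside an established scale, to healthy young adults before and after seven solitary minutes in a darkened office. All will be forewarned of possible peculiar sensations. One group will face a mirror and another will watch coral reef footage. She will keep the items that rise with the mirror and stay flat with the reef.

This plan could discard her best items. Watching nature footage in these circumstances produces real increases in reported depersonalization/derealization among average and high trait dissociators. A sensitive item would register them and fail her test.

She should replace the reef with a factual magazine piece, read in the same office and light for equally long. Reading leaves those symptoms without a detectable increase at any trait level. She should obtain trait scores days earlier and examine each group's change by trait level. Absorption needs its own before-and-after scale in both groups. Video increases it throughout the trait range, and reading still does in average and high scorers, so absorption items cannot be required to stay flat. A pilot of mirror, reef and article will show how they behave in her office.

What makes the footage do this? The cause is unsettled. Engrossed, passive looking is one candidate, but so is sitting unoccupied in near darkness, which means a blank screen is no assured fix.

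I recommend selecting the unreality items against a reading group.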